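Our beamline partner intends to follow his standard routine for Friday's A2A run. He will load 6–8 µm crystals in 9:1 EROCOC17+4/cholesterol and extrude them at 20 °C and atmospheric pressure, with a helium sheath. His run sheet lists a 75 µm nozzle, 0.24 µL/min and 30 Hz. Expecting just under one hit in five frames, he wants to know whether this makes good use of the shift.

One setting should change. For this preparation, an injector at 4 °C produces close to twice the indexed patterns per shift that his routine would. He will see a lower fraction of hits indexed, but the additional hits more than compensate. The stream also thickens and snaps less often, although it remains unclear how much each adds. He should keep the whole shift, as the gain in reflection measurements is only around a third. I recommend approving the run sheet with the injector insulated and its temperature changed to 4 °C.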